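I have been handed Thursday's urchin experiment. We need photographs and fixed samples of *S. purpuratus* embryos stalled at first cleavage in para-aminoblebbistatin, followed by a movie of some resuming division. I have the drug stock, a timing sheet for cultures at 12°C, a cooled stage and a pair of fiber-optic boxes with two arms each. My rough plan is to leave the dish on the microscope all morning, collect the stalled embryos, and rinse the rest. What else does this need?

Leaving the dish lit is the weak point. I was trusting the word "photostable," but those four arms at maximum can release the arrest in 5–7 minutes. I could end up fixing embryos that were already contracting.

I will vortex the stock into calcium-free seawater to 100 µM, start treatment an hour before cleavage, and wrap the dish in foil. Solvent siblings can occupy the microscope. For checks, I will glance at 250 µL in dim transmitted light and discard it, remembering that slight flattening is normal. My fixed sample will come straight from the wrapped dish with the room dimmed.

I should not need the rinse. Around 150 minutes after fertilization, once controls have cleaved, I will photograph a small sample dimly, then film through 5–7 minutes of full illumination and onward. I will tally furrows and finished divisions separately.

The completion rate is not established, and heat may contribute. On Wednesday I will therefore try several exposures with a temperature probe, keeping treated siblings dark at the same temperature.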